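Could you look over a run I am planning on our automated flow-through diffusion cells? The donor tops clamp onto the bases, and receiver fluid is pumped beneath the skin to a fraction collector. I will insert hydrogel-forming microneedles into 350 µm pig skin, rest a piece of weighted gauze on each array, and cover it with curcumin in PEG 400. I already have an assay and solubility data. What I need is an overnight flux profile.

Change the gauze for a stiff perforated plate gripped by the cell clamp. Although your receiver flows, the donor side behaves as it does in a Franz cell. The needles get their water from the skin, and any array that rises under a loose weight will sit unswollen in the PEG while you collect empty fractions.

Fix the skin under a 0.5 mm steel ring that leaves the array room to expand. On dental wax, push the needles in for 30 seconds. Bridge the ring with a 0.5 mm steel plate cut to fit your cell, with about 60 mm² of central openings if space permits. Clamp the donor down over it, then add the solution, about 1 mL if it fits, and seal.

Collect your first fraction by 15 minutes, choose the receiver co-solvent from your solubility data, and include cells without needles.

These dimensions come from limited Franz cell work, so try a few cells first. You should find swollen, embedded needles and a complete pattern of holes with methylene blue.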